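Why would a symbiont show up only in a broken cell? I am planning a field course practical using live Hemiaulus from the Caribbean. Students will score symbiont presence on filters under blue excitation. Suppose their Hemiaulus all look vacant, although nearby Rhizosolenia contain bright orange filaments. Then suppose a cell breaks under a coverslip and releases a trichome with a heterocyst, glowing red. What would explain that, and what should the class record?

That would resemble something seen informally in H. hauckii during North Pacific summer blooms. Its symbiont can fluoresce red and be invisible on filters, so a population that is almost fully occupied looks vacant. Most intact cells conceal it on glass as well.

Nobody knows why it looks red. Optical interference from the filter might hide it, or the host's red chloroplasts might mask it, but neither explanation is established. One broken cell would not show how common it is in your Caribbean material, and the orange filaments in Rhizosolenia would not confirm any Hemiaulus zero.

Have the students divide a fresh sample and score about 30–50 cells from several chains per preparation: filtered, intact on glass, and gently crushed on glass. They should tease out the crushed contents and search for trichomes with heterocysts, whatever the colour, using transmitted light and epifluorescence that passes red. A crushed cell is negative only once its contents are dispersed.

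If crushing uncovers symbionts that the filters miss, record prevalence from the crushed cells.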